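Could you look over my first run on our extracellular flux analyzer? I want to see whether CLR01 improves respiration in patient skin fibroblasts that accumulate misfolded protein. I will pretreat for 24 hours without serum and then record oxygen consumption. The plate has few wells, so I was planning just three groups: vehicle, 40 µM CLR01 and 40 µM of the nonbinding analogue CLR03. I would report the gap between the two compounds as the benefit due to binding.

That gap could appear even if CLR01 does nothing, because injured control cells may consume less oxygen. After a serum-free day, CLR03 can lower fibroblast MTT viability above about 16.7 µM, whereas CLR01 is usually tolerated through 50 µM. This guide comes from limited evidence in foreskin cells, so check your patient line.

1. On an ordinary plate, titrate both compounds with your intended density, medium and timing, including several doses from 15 to 50 µM. Measure MTT and count nuclei.
2. Cap each compound separately at the highest dose that retains 90% of vehicle values.
3. Spend your analyzer wells on an equal-dose pair beneath both caps, perhaps 15 µM.
4. Unless CLR03 also passes at 40 µM, compare that CLR01 dose only with vehicle, checking viability alongside. A benefit seen only there cannot yet be attributed to binding.
5. Lower CLR03 further if both its cell count and respiration fall below vehicle.

Per-cell normalization will not remove the effects of stress, and adding serum may suppress CLR01's activity.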